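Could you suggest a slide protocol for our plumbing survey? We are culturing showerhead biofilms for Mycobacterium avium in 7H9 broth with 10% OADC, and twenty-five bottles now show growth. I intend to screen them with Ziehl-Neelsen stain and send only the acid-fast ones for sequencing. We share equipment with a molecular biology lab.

Add UV-C between heat fixation and staining, or you may discard true positives whose cells simply washed off. Your OADC supplies albumin, which holds poorly after heating but well once irradiated.

Dry one thinly spread drop per slide and heat for 2 hours at 65°C. If your neighbors have a crosslinker, give the uncovered smears 10 minutes, face up, at roughly 3.5 mW/cm². Otherwise, use your closed cabinet's germicidal lamp for 4 hours minimum. Keep your usual containment, run a medium blank, and validate faint cultures separately, since UV can weaken staining.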